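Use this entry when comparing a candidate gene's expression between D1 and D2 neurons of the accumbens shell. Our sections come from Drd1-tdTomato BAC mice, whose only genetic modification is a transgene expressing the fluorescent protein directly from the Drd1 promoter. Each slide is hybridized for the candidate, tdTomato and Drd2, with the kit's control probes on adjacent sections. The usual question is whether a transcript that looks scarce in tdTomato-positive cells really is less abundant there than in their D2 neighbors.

1. Confirm the genotype on the cage card. Neighboring D2 cells become a doubtful reference when GENSAT Drd1-Cre is combined with a floxed gene, because most of them can lose its mRNA too. Such crosses need Cre-negative and germline-null comparisons. These reporter mice have neither Cre nor a floxed allele, so nothing has been excised and the direct comparison is appropriate.

2. Inspect the positive control probe, because degraded RNA can make any transcript seem scarce.

3. Set intensity and dot thresholds using the negative control probe, and hold them constant across the batch so that stray dots are treated consistently.

4. Outline and classify cells with the candidate channel hidden, so that its signal cannot influence which cells you choose. List double-labeled cells separately.

5. Record the positive fraction and dots per cell for both populations in the same fields. Neighbors share fixation and staining conditions, which makes them well matched.

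6. Compare the populations as paired values per mouse, since animals are the independent units. Report a consistent gap as a cell-type difference in mRNA expression.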